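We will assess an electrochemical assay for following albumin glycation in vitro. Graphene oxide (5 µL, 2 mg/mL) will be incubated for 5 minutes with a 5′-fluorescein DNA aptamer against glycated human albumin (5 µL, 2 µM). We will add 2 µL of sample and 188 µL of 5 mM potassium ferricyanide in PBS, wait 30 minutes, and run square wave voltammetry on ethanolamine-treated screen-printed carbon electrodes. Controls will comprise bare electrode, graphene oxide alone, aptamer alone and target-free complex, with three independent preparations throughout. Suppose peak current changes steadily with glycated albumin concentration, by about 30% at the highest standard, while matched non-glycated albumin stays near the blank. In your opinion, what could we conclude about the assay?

The fluorescein deserves a moment's thought, since it can stack on graphene oxide and might affect aptamer binding or electron transfer. However, the final mixture contains only 50 nM label against about 4.7 mM ferricyanide, a nearly 100,000-fold difference, and fluorescein is not appreciably electroactive near the ferricyanide peak. Any effect on binding is present in every standard and in the target-free complex. It could shift the sensitivity, but it would hardly create a graded response specific to glycated albumin.

Protein fouling is the more plausible source of a false signal, because adsorbed albumin can hinder ferricyanide at carbon electrodes. To explain your result, though, it would have to produce much of the 30% change, and matched non-glycated albumin produces almost none. Glycation could alter adsorption somewhat, but an almost all-or-none difference is more readily explained by aptamer recognition. A scrambled aptamer would be useful if you later want to establish that mechanism.

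I would conclude that the assay works as a proof of concept, giving a concentration-dependent response that distinguishes glycated from unmodified albumin over the tested range in this buffer. It is reasonable to proceed to an in vitro glycation time course, keeping total albumin and the incubation medium matched and reporting results as equivalents of your glycated standard. The detection limit will follow from the calibration slope and blank scatter, while performance in serum would need separate validation.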